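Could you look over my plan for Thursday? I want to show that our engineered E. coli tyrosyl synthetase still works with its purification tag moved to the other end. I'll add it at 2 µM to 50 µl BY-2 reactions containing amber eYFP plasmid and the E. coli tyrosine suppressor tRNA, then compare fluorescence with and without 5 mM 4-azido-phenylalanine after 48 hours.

Add wells that contain everything, including the analogue, except the synthetase. In BY-2 lysate, that tRNA and analogue produce amber readthrough without added enzyme, so your comparison could look excellent even if moving the tag had ruined the protein.

Include amber-free eYFP as well, and subtract a template-free blank throughout. Take the complete signal minus the no-synthetase signal, and divide by the amber-free signal. This is the gain your enzyme can claim. Repeat the experiment, and call the retagged synthetase functional only if that gain is reproducibly above zero.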